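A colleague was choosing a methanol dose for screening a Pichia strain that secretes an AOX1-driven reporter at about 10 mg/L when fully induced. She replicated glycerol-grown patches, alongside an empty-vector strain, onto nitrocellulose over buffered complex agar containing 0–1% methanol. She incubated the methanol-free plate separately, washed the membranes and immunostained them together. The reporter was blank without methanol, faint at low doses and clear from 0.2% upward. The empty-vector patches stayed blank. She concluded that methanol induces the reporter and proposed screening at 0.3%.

A hasty review would reject her comparison on the grounds that methanol-free patches can stain fully, and would send her off to repeat a sound experiment. That concern applies to strong secretors, with outputs around a gram per liter. For them, slight derepression after leaving glycerol may deposit enough protein over several hours to saturate the stain, so that 0 and 1% look alike. Support for that effect is limited, and anyone with such a strain should check it on a plate kept away from methanol vapor.

Her strain secretes about a hundredth as much. A small fraction of that output should leave little color, and her blank and faint patches show that the stain has room to respond. The ordinary reading is right.

The rest of the review is routine.

1. Her series covers 0–1% and includes the low doses where a weak secretor's signal emerges, so it is suitable for choosing a concentration.
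2. She kept the methanol-free plate apart, which guards against induction by vapor.
3. Her empty-vector patches are blank, so host phosphatase and nonspecific antibody binding do not explain the color.
4. She washed the membranes before staining. This should remain in the protocol, because phosphatases in adhering cells convert NBT/BCIP.
5. She developed the membranes together, so they can be compared. A different antigen would need its own development time.
6. She chose the dose from the strain she will actually screen, and 0.3% lies just above the point where it stains clearly.

She makes no claim that equally dark patches at higher doses represent equal expression, so she has no need for Western blots of diluted supernatants. Glucose plates and shorter incubations are also unnecessary, because she already has contrast. She should go ahead and screen at 0.3%.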